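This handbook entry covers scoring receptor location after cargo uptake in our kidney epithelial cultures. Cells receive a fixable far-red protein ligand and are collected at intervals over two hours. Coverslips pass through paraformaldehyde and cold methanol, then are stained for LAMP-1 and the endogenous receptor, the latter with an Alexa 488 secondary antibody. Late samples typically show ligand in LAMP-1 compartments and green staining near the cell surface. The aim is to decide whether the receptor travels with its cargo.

Score these coverslips by standard colocalization, using the existing preparation. An extra unmasking comparison is useful when receptor detection relies on GFP in unpermeabilized cells, because that tag can stay dark in lysosomes even after fixation. Here the green signal comes from an acid-insensitive dye applied after methanol has opened the membranes, so that concern does not apply.

1. Check the staining controls. A sample without primary antibody reveals secondary antibody background, and receptor-depleted cells establish specificity. Single-colour samples show whether signal leaks between channels.

2. Collect confocal stacks at the same settings for every time point, avoiding saturation. Intensities can only be compared if they were recorded alike, and optical sections help separate surface staining from vesicles beneath it.

3. Define compartments from the LAMP-1 channel alone. This keeps the receptor pattern from influencing which regions are chosen. Call them late endosomes and lysosomes, since the marker labels both.

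4. Subtract background, then divide the signal inside those compartments by the whole-cell signal, separately for receptor and ligand. These fractions allow comparison between cells of different brightness.

5. Compare each time point with cells given no ligand, across independent experiments. A rise in both fractions supports ligand-dependent receptor delivery. A rise in ligand alone supports separation.

6. If the conclusion concerns degradation, include lysosomal protease inhibitors and immunoblot total receptor over 24 hours. Digestion can destroy an antibody's binding site. Loss of receptor supports degradation, although steady totals do not exclude some delivery.

7. Report the fixation, antibody and compartment marker with the result. Where receptor staining does not exceed background, write "not detected", because a small pool may fall below the assay's sensitivity.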